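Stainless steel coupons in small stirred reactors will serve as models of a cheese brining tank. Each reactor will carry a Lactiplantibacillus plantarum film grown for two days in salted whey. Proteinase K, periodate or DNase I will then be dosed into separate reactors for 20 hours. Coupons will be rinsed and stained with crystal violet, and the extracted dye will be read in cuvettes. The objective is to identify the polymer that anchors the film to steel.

**Expected directions.** We will not assume that all three treatments lighten the coupons. On steel, as on plastic, the reading is roughly attached biomass times dye uptake per unit biomass. Protease and periodate may intensify staining, perhaps because the layer slackens while staying attached. DNase may be the only agent that reduces it, since DNA can be structural in a lactic acid bacterial film of this age and salt need not prevent digestion. Support for these directions is limited, and many other films do disperse with protease or periodate.

**Procedure.**

1. We will extract matrix with cation exchange resin from coupon cells and suspended cells adjusted to equal density. Similar fluorescence at about 280 nm excitation and 370 nm emission will hint at ordinary surface protein, strengthening the case for considering DNA.
2. We will stain coupons during growth and at dosing. If staining is still climbing, we will describe treatment effects as a mixture of altered development and removal.
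3. Control reactors will receive each agent's full carrier solution, including any detergent. Sterile coupons in matching liquids will supply blanks.
4. Every stained coupon will be photographed before extraction so that spreading is recorded.
5. For each independent run, we will compute R = (treated absorbance − treatment blank)/(carrier absorbance − carrier blank). Tests will be two-sided, with the reactor as the replicate.
6. Companion coupons will provide confocal biovolume wherever staining rises.

**Interpretation.** A ratio below one will implicate the target in forming or holding the film. A ratio near one will remain unresolved until we verify reagent activity in spent whey. A ratio above one will not be taken to show that the polymer is missing. If biovolume is level or lower, we will attribute the extra color to changed dye binding. If biovolume is higher, we will consider growth or improved survival of rinsing.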